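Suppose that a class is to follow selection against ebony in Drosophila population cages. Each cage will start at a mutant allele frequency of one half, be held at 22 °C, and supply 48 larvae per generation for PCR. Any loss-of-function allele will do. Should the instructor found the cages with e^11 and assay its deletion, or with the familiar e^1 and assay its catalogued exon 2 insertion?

Every count in this exercise depends on a band standing for an allele. When that link is taken from a catalogue, it is an assumption, since correct appearance does not verify the recorded DNA change. Alleles that lack the expected feature are counted as normal.

Here, mutant frequency would be underestimated, possibly as zero. Students could infer overwhelming selection from cages that still contain plenty of ebony alleles.

The e^1 insertion is not a dependable target, because the site can amplify at wild-type length in mutant flies. The explanation is unknown and laboratories' results are mixed. An instructor who prefers e^1 must test dark homozygotes first, and drop the assay if they give that band.

The better choice is e^11, with a confirmed deletion of about 500 bp and no detectable Ebony protein. Map its breakpoints in the founding stock, and flank them to give about 900 bp from wild type and 400 bp from the mutant. Before founding cages, verify that single heterozygous larvae show both bands and that an intercross approaches 1:2:1.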